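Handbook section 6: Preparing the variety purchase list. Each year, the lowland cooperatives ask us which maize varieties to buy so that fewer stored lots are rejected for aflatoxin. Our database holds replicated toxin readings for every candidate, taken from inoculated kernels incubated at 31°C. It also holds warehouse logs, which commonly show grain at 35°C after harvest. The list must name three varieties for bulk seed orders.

1. Use the database only to shortlist, because kernels that resist at 31°C can match susceptible ones at 35°C, where the fungus still makes abundant toxin.
2. Reassay the shortlist and checks at both temperatures together. How often resistance fails is poorly known, so every candidate needs testing.
3. Retain hot results even when the checks converge, provided they separate at 31°C, since the loss may be real.
4. Recommend the three varieties whose worse toxin mean is lowest, because purchases must suit warehouse conditions. If none holds up, seek other varieties.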